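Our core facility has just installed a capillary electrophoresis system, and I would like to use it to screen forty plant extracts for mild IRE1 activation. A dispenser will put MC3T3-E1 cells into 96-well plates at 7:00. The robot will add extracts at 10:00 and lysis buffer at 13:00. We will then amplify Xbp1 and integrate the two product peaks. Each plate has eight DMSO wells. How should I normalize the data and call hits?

Most people would subtract each plate's DMSO average and rank what remains. With your timetable, that could discard the mild activators you want. MC3T3-E1 cells splice Xbp1 substantially just from being replated, with a maximum around six hours, which is your lysis time. Subtraction assumes that the extract's effect simply adds to this background, and that may fail as splicing approaches saturation. Better peak resolution cannot help, because the extra spliced RNA is really there.

Changing the dissociation reagent will not solve it either. The response accompanies spreading and is similar after EDTA alone. Plastic without tissue culture treatment removes only about half of it. Waiting a day lets it return to baseline, so run the screen as follows.

1. Dispense cells at least 24 hours before the robot adds anything. This is the change that matters most. Allow for about one doubling per day so that wells remain subconfluent.
2. Use one plate type throughout. Stagger seeding if dosing is staggered, so that every plate has the same recovery, and log the surface and times.
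3. Prepare reference wells that will have been undisturbed for about 48 hours at lysis, seeded more thinly.
4. Add extracts and DMSO for your three-hour exposure. Give positive control wells 2 mM DTT for six hours, also beginning after a full day's recovery. Lyse each plate in one pass.
5. Amplify across the 26-nucleotide intron. Divide the spliced peak area by the sum of the spliced and unspliced areas.
6. Compare DMSO wells with the reference. If they are higher, extend recovery and repeat.
7. Rank extracts against DMSO, report control fractions with the fold changes, and retest candidates independently.

Recovery between 9 and 24 hours is unmapped. To justify a shorter wait, sample untreated wells at 3, 6, 9 and 24 hours and at the proposed dosing time in three independent runs, and confirm that splicing has peaked and settled by then.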